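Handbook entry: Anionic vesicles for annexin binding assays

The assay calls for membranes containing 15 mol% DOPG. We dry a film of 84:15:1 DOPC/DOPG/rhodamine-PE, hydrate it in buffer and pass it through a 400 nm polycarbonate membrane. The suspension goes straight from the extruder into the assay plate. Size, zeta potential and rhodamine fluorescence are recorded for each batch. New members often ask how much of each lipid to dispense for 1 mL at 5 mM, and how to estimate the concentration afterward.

Dispense the lipids at the ratio you want in the membrane.

The starting ratio does need adjusting when small vesicles are fused inside fluorinated-oil droplets with Krytox and Mg²⁺ and then released. That process retains DOPG better than DOPC or rhodamine-PE, possibly because those two pass into the oil, so the DOPG fraction can more than double. These vesicles are only hydrated and extruded, and neither operation detectably shifts this mixture. Follow the ordinary procedure.

1. Combine 4.20 µmol DOPC, 0.75 µmol DOPG and 0.05 µmol rhodamine-PE from their solvent stocks in a glass vial. Each amount is the target fraction multiplied by 5 µmol, and mixing in solvent distributes the lipids evenly.
2. Evaporate the solvent under nitrogen, then hold the film under vacuum for at least two hours. Leftover solvent changes membrane properties. Cover the vial to protect the dye from light.
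3. Add 1 mL of calcium-free buffer, leave for 30 minutes and vortex until the glass is clean. Room temperature is sufficient because these lipids form fluid bilayers there. Save a small aliquot as a concentration reference.
4. Extrude 21 times. An odd number of passes leaves the product in the receiving syringe, away from material that never crossed the membrane.
5. Measure size and zeta potential, always in the same buffer. Ionic strength affects zeta potential, so batches can only be compared under matching conditions.
6. Dissolve samples of the product and the reference in the same detergent, dilute them equally into the linear range and read their fluorescence. Multiply the product-to-reference ratio by 5 mM. The dye is a sound measure of total lipid here because any loss in the extruder leaves the proportions essentially unchanged.

Label the batch as nominally 15 mol% DOPG and proceed with the binding assay.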